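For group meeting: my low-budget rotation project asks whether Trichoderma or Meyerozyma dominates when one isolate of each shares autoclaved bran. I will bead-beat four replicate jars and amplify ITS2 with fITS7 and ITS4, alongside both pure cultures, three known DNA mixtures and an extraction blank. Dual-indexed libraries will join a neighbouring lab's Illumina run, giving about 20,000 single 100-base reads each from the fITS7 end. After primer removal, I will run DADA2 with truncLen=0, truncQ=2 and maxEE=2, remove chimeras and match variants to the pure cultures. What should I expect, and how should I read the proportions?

With only 100 bases, do we read far enough to tell the two fungi apart? The fITS7 primer sits in the 5.8S gene, so trimming leaves about 80 bases, much of it conserved sequence ahead of ITS2. That could defeat a survey of close relatives. But we have a filamentous ascomycete and a distantly related yeast, which should differ both late in 5.8S and early in ITS2, and we are matching against their own pure cultures. We can be quite confident of separating them.

Could the filtering favour one? Setting truncLen=0 imposes no fixed length, and maxEE=2 is lenient for reads this short. The truncQ=2 setting should shorten few reads on a decent run. We have no pairs to merge, and both amplicons are too long for adapter read-through, so their length difference should not matter at this stage. Residual bran DNA might amplify, but autoclaving will have damaged it, and plant reads would match neither isolate.

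The larger risk lies in interpretation. Ribosomal copy number and amplification efficiency probably differ, so equal amounts of DNA need not give equal reads. Our three known mixtures already measure that combined bias, assuming they are made from genomic DNA. They cannot correct for unequal lysis, DNA from dead cells or different DNA content per gram of hyphae and yeast, which limits what we can call dominance. Depth is ample, since 20,000 reads puts counting error below one percentage point, probably far less than the variation among jars.

So we go ahead as designed, expecting two main variants, perhaps a few minor ones, and a nearly empty blank. We read each jar against the mixture calibration and show all four values as shares of recovered fungal DNA, without equating them to biomass. A large, consistent excess supports dominance in that sense, while near-even shares or jars that disagree leave us with no clear winner.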